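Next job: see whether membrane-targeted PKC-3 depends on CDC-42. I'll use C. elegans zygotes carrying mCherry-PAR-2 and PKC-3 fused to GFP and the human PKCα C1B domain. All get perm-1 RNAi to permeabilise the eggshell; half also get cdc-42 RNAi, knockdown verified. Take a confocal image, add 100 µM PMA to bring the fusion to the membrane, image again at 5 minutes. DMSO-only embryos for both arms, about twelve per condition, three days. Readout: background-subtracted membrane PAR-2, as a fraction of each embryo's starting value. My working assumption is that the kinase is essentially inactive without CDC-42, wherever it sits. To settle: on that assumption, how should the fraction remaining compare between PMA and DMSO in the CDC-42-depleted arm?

I'm borrowing a recruitment trick developed in cultured mammalian cells, so I should ask what it takes for granted. It needs phorbol ester to reach the plasma membrane, the C1B domain to bind it there, and the drug to do little else to the readout. Binding depends on the ligand and ordinary membrane lipids, so it should carry over to a zygote without needing CDC-42.

Access is less automatic, because the embryo has a permeability barrier, and combining two RNAi treatments can weaken perm-1 knockdown. An impermeable embryo would keep its PAR-2 regardless of kinase activity. But I can see GFP move to the membrane in each embryo, so this failure would be obvious, and 100 µM is ample once the barrier is open.

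I also wonder about the worm's own phorbol-responsive kinases, such as TPA-1. To change the prediction, they would have to strip a substantial share of PAR-2 within five minutes, directly or by disrupting the cortex. That is possible, but PAR-2 removal in the zygote depends chiefly on PKC-3, and endogenous PKC-3 is an atypical isoform that does not respond to phorbol esters. I'd expect little effect, and would test embryos lacking the fusion if an unexpected loss appeared.

Without CDC-42, PAR-2 should start spread around much of the membrane, leaving plenty to lose. Dividing by each embryo's starting value handles that different baseline, while DMSO accounts for bleaching and developmental drift.

On the stated assumption, then, I expect the fraction remaining to be about the same with PMA and DMSO in the CDC-42-depleted arm, both near one apart from bleaching and drift. Recruiting an inactive kinase should not remove PAR-2. That result is informative provided the fusion visibly reaches the membrane and PMA lowers PAR-2 relative to DMSO in the arm with CDC-42 intact.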